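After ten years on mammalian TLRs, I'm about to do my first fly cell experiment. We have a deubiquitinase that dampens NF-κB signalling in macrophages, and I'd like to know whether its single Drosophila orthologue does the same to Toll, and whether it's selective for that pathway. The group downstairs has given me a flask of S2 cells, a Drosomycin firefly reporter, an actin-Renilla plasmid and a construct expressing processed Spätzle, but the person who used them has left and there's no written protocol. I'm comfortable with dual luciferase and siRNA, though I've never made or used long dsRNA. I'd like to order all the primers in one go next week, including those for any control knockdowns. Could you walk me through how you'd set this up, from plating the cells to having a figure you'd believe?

I'd knock it down and compare Toll and Imd reporters side by side. You'll need an Attacin or Diptericin reporter, induced with heat-killed E. coli or PGRP-LC overexpression.

Order primers with 5′ T7 promoters on both ends for two non-overlapping 300 to 500 bp regions of your gene, checked in SnapDragon or E-RNAi. Add GFP (negative), MyD88 (blocks Toll), cactus (raises Toll) and imd (blocks Imd, should spare Toll). Don't use Relish, the Imd pathway's NF-κB, as your specificity control, because Spätzle-induced Drosomycin in S2 cells can need it as well as Dorsal. This varies between labs, so order Relish too and check in your cells. Include qPCR primers for RpL32, Drosomycin, Diptericin and your gene, outside the dsRNA regions. Transcribe the PCR products, DNase treat, column purify and check on a gel.

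Grow cells at 25°C without CO2 in Schneider's with 10% serum. Seed 300,000 per well in 24-well plates. Next day, transfect triplicates with roughly 100 ng reporter, 20 ng Renilla, 100 ng inducer or empty vector, and 500 ng dsRNA. There's no interferon response to worry about. Read after three days. If using bacteria, add them for the final 6 to 24 hours, after a day's priming with 1 µM 20-hydroxyecdysone.

I'd believe three independent experiments showing basal and induced activity for both reporters, with both dsRNAs enhancing Toll, steady Renilla and qPCR confirmation. The extra Drosomycin signal should disappear when you co-silence MyD88, but survive co-silencing imd. Titrate both stimuli to about half-maximal first, because saturation can hide the loss of an inhibitor.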